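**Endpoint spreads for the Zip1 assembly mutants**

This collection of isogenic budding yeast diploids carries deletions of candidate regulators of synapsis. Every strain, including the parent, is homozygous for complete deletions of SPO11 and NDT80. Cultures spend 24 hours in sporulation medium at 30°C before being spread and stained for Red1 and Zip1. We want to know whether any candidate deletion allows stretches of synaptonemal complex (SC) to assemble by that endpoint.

Extended arrest misleads when strains have weak Spo11 activity, probably because some alleles keep adding breaks and regain synapsis. These strains have no Spo11 to keep working, and the question is whether assembly can occur at all. Use the arrested cultures as planned.

1. Process the parent and candidates together at the same temperature, so that handling does not create differences.
2. Collect everything at 24 hours. The block keeps cells in prophase and supplies plenty of nuclei.
3. Select at least 100 nuclei per strain by Red1 staining, which excludes cells that never entered meiosis.
4. Treat zero or one Zip1 line as negative, because polycomplexes are common without breaks and can be elongated. Call two or more lines partial SC and lines throughout the nucleus full SC.
5. Compare (partial + full) / Red1-positive nuclei with the parent's value. For positive strains, add full / (partial + full) to describe the extent.
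6. Repeat positives with independent isolates to exclude stray mutations, and report them as able to assemble SC without Spo11 under these conditions.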